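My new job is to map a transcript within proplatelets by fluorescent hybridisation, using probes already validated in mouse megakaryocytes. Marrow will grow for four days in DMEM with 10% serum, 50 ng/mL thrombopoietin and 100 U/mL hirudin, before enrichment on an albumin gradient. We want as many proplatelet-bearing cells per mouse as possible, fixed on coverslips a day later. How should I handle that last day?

Most people would ask about probe specificity, but that has been settled in this cell type.

The culture has two stages, though, and they ask different things of the cell cycle. Wherever cells must first cycle and then linger in one phase to finish their work, whatever drove the first stage may hinder the second. Here the cycling is endomitosis, which builds ploidy, and the finishing step is proplatelet extension, which is almost confined to G1. If I reach for the growth bottle out of habit, its serum will probably keep some mature cells cycling. I'd fix them while they were still round, and spend extra mice making up the numbers.

So the serum stays for four days and goes as soon as the cells come off the gradient. I'll give them a gentle serum-free wash and plate them at once in warm DMEM without serum. More can form proplatelets within 24 hours that way, seemingly because they are held in G1. I couldn't have reasoned out that hirudin becomes optional, but the gain occurs without it, although marrow cells in serum usually need it.

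The support comes from one laboratory, and experience elsewhere is mixed. My first three preparations will therefore each be divided between complete and serum-free medium, at the same thrombopoietin concentration. I'll count live cells and cells with beaded, tubulin-rich extensions, and adopt the switch if the absolute yield rises. Since starved cells make more and smaller tips, I'll also keep serum coverslips in each run to see whether the transcript's distribution agrees.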